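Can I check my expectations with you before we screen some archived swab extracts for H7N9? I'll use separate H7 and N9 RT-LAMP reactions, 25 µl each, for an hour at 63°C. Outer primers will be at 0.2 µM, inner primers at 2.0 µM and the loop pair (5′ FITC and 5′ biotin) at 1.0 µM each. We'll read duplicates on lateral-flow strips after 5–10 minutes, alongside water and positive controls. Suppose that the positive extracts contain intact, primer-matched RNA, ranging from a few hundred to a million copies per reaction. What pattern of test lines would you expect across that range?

If this screen gave a wrong answer despite good controls, I would first suspect weak samples being missed while a strong positive control passed. The fluorescein and biotin tags could conceivably slow amplification, but they sit at the 5′ ends, away from where the polymerase extends, and the unlabelled inner primers drive the core reaction. They would have to delay it by tens of minutes to matter. A few hundred intact, matched copies should normally amplify well within an hour, so that is unlikely.

At the other end, could excess product overload the strip and weaken the line? The amount of label is fixed by your loop primers, at 25 pmol each, and successful reactions approach a similar plateau. Any overloading should therefore affect the positive control too, and would not single out your million-copy samples. Use the strip's recommended dilution.

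The remaining blind spot is sporadic amplicon carryover, which one water control can miss. That would add false positives without changing the pattern among true positives, and opening tubes away from the set-up area keeps it unlikely.

I would expect clear H7 and N9 test lines in both duplicates across your whole range, with broadly similar intensity. More RNA makes amplification start earlier, but by 60 minutes that difference has largely disappeared. The lowest inputs might occasionally be a little fainter, but you should not see a gradient that tracks copy number. Water should show only the control line, so read the strips as positive or negative.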